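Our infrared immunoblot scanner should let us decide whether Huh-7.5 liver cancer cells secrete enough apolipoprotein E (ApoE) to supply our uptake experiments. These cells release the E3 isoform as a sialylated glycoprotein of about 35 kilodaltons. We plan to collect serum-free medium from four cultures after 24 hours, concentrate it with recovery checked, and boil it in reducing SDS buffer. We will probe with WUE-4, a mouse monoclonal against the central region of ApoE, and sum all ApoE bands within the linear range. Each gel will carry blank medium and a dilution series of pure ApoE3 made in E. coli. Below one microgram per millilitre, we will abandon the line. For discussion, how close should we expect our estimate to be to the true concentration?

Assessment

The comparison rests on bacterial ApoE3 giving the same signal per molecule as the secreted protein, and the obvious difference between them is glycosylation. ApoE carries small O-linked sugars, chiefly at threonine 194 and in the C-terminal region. Could those sugars change how well a single monoclonal binds? Boiling and reduction remove lipid and folding differences, but they leave sialic acid attached. Since the standard has none, any effect would bias all four cultures alike, and neither the blank nor the recovery check would show it.

That gives grounds for suspicion only, as many antibodies ignore nearby sugars. It took experiments with WUE-4 to find that it under-detects sialylated ApoE even on a denaturing blot. The mechanism is unproven and the supporting evidence is narrow, so the shortfall has to be measured in your own medium. Adding up the bands cannot restore signal that was never produced.

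Your estimate will probably be low by an unknown margin, so a reading under one microgram per millilitre would not justify dropping the line. Treat equal aliquots with neuraminidase or buffer alone before the SDS step, blot them together, and base the decision on the desialylated sample. Make sure that longer digestion adds no signal and that the stronger bands remain within the linear range.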